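A pile of sequencing reads sits over a gene's untranslated tail, with very few over the part encoding its peptide. Nobody knows why. What struck me in today's reading is that whole-transcript counts can rank such a peptide among a gland's chief products when the secretion barely contains it.

Then I read about mouse cheek tumours. Calipers enclose muscle along with the growth, so an almost tumour-free animal can qualify for an experiment. Repeating the reading, even blind, reproduces the error. The tumour needs imaging.

The mechanisms differ, but both numbers are padded with something besides their target.

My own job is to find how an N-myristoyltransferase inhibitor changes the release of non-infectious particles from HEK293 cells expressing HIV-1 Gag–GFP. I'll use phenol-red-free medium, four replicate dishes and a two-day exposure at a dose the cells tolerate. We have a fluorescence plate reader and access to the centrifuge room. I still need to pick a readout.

Reading the medium's fluorescence would be quick, but it is open to padding too. Particles are my coding region or my tumour, and free Gag–GFP would be my tail or muscle. I could call an active drug useless, and four replicates would only make me more confident.

In macrophage-like cells, inhibiting myristoylation can send supernatant p24 up about threefold with no detectable particles, apparently because soluble Gag gets out. I can't assume that rise in HEK293 cells, so I'll measure both quantities. After 10 minutes at 3,000 g, I'll read an aliquot and spin the remainder through 20% sucrose, at around 120,000 g for an hour at 4°C. I'll blot equal fractions of the pellets, normalise to vehicle, and use only those bands to describe particle release.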